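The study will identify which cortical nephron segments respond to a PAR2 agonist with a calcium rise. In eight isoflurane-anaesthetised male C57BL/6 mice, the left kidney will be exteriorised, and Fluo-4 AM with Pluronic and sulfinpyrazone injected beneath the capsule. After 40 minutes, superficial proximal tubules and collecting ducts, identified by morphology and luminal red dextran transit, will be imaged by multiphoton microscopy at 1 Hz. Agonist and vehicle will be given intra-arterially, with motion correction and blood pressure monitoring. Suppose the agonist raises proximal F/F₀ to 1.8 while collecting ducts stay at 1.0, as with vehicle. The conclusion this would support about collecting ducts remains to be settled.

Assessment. A flat collecting duct trace is informative only if the agonist reached those cells and they contained an indicator able to report calcium. Delivery of agonist is the lesser concern. Filtered peptide could be destroyed by proximal brush border peptidases before reaching the distal lumen, but an arterial dose also enters the peritubular capillaries, which supply the basolateral surfaces of both segments. A response in neighbouring proximal tubules would support local exposure.

Sampling and movement are also unlikely explanations. Receptor-driven calcium rises generally last several seconds or longer, so 1 Hz is adequate. Motion correction, vehicle injections and pressure monitoring address the main mechanical artefacts, which would hardly cancel a response consistently across eight mice.

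The dye is less secure. From beneath the capsule, Fluo-4 AM must diffuse through tissue dominated by proximal tubules, enter cells, be hydrolysed and remain in the cytosol. Esterase-rich proximal cells may trap much of it on the way, and ester cleaved in the interstitium can no longer cross membranes. Sulfinpyrazone slows export but cannot ensure entry. Collecting ducts could therefore contain little working indicator, and nothing in the design would reveal this, because morphology and red dextran identify them whether loaded or not. Resting Fluo-4 is dim, so baseline green signal could be largely autofluorescence or scattered light. Dividing that background by itself gives 1.0 with either agonist or vehicle. The proximal value of 1.8 validates loading only in proximal cells.

As designed, the result would support a proximal calcium response while leaving collecting duct responsiveness undetermined. Poor loading is a substantial risk, though not an established failure, and it would produce exactly this pattern. Each experiment will therefore end with subcapsular ionomycin while the same ducts are imaged at unchanged settings. Ducts that brighten clearly can be reported, with reasonable confidence, as showing no detectable response at that agonist dose. Those that remain flat will be classed as unassessable and excluded from the segment comparison.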